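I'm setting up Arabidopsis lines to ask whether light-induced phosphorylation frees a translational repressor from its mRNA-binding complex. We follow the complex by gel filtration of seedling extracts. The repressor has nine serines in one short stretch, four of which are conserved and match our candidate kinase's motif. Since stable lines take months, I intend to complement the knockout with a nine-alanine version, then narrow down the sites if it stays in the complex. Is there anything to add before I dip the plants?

Yes, transform now with the four motif serines changed to alanine, and with overlapping pairs of those four, alongside your nine-site and wild-type constructs. Replacing all nine might loosen the repressor enough to escape without phosphorylation, hiding a block that the smaller mutants would expose. You would then abandon a correct idea. Compare lines with matched expression in darkness and light, and follow whichever stays most bound after illumination. The precedent is only one protein, with weaker binding unmeasured, so check whether salt dislodges your nine-site version more readily.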